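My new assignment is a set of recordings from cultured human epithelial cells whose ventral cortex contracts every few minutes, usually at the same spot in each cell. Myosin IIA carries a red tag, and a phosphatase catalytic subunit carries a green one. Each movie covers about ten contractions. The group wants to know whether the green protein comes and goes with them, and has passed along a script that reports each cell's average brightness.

What could that script actually see? It would catch protein arriving from deeper in the cell, but protein sliding across the ventral surface would leave the average unchanged. Myosin phosphatase behaves that second way in fly follicle cells. I don't know that it does here, so I need a local reading beside the cell-wide one.

I'll center each cell on its centroid, average myosin over time, and draw a small square within the half-maximum boundary of the main patch, away from the edges. The green channel stays hidden while I draw, and the square stays put within the cell. It must really be small, because a generous interior mask would still include the areas losing protein.

After bleach correction and normalization, I'll find the peak of corr[myosin(t), green(t + τ)] at both scales. Positive τ means green trails. If only the square oscillates, I'll suspect redistribution and look for dimming around it. If both do, I'll suspect net recruitment. With no established size to copy, I'll take the smallest that gives a stable delay, and check for contraction artifacts with free GFP.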